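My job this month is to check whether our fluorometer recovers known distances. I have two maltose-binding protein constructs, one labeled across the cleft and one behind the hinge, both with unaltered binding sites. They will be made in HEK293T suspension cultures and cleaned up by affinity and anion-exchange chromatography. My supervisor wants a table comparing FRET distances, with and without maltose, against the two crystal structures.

A hurried table could list a closed protein under "open," making the cleft distance roughly 8 Å too short and the hinge distance roughly 4 Å too long. I might then blame the instrument. With its native pocket, this protein can leave HEK293T cells apparently carrying a host ligand, and even ion exchange may not remove it. The rapid release of maltose is no reassurance, because the occupant is probably something else.

So my first task is cloning W340A into both constructs. The weaker pocket permits an open state but shifts the maltose Kd from about 2 to 280 µM. From occupancy = [L]/(Kd + [L]), 1 mM fills only 78% of sites. I will titrate and use about 10 mM, which fills 97%.

In each state I will measure donor fluorescence with and without acceptor, correcting against a construct with no acceptor site. Maltose should raise cleft efficiency and lower hinge efficiency. The carryover explanation rests on limited evidence, so those opposite, saturable changes, at roughly the predicted sizes, are my condition for writing "open."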